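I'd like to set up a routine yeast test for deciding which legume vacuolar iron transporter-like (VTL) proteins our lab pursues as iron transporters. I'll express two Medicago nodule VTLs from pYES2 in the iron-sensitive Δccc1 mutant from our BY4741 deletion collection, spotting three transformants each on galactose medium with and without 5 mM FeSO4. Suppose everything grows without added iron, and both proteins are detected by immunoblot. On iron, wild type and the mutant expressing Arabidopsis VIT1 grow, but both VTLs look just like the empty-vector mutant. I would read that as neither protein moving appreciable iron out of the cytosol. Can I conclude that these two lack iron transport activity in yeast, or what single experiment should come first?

Growth without added iron excludes gross toxicity of the constructs, the immunoblots exclude failed expression, and three transformants make a clonal accident unlikely. Rescue by VIT1 shows that induction works and that the plates can reveal an effective vacuolar transporter.

What remains is whether every active transporter would pass the same test. Growth on iron is a threshold readout: a colony appears only if removal from the cytosol offsets enough of the influx. VIT1 clears that threshold at 5 mM, but this does not show how far below VIT1 a protein could fall and still score. A VTL moving substantial iron could leave the cytosol above the toxic level and look exactly like empty vector.

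The threshold also belongs to the host. Iron tolerance depends on uptake, mitochondrial iron use and oxidative stress defences, all of which vary among laboratory strains. BY4741 carries the S288C defect in HAP1, which alters haem-dependent regulation of respiration and stress genes. Partial rescue could therefore be invisible in this background yet evident in another. Replicate transformants share the background, and a strong positive control may overcome its limitations, so neither removes this risk.

Targeting is a further possibility. Nodule VTLs may normally reside in membranes that yeast lacks, such as the symbiosome membrane, and an immunoblot cannot show where they end up. If only a fraction reaches the vacuole, rescue would again be weak, while complete retention in the endoplasmic reticulum might prevent it. Imaging could help explain a failure, but neither imaging result would establish whether the proteins move iron. A more sensitive functional test could reverse the verdict directly, so it should come first.

The supposed result thus shows only a failure to rescue this strain at this dose, and does not establish a lack of transport activity in yeast. The experiment to run is the same spotting assay in a second Δccc1 background, such as W303-derived DY150, alongside BY4741 over roughly 1 to 7.5 mM FeSO4, with the existing controls in each background. Reproducible growth above the matched empty vector would justify pursuing a VTL, while a protein that still fails should be recorded as unresolved.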